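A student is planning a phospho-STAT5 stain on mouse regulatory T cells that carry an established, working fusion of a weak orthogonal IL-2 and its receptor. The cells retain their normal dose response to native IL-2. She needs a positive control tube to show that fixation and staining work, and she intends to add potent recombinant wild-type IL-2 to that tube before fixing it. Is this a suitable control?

1. When can high potency be a poor guide?

It can mislead when one is choosing a ligand to tether to its receptor. With one IL-2 pair in cultured mouse Tregs, the weaker ligand makes the more supportive fusion.

2. Is the student making that kind of choice?

No, her control cytokine is added in solution and acts on native receptors that respond normally. Its usual potency applies, even though the cells also carry a fusion.

3. What should she do?

She should use wild-type IL-2 as her positive control, exactly as planned.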